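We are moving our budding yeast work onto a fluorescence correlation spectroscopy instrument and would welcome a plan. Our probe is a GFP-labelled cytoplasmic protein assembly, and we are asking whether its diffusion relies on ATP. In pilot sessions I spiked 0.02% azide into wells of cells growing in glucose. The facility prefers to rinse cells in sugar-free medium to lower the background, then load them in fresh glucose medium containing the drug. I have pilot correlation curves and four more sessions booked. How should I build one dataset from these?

Treat the facility's rinse as a change of treatment, and bridge the two procedures before combining anything. Azide spiked into a growing culture slows macromolecules far more than an equal dose given after sugar-free washing. For an mRNP, expect to lose around two thirds of the diffusion coefficient versus around one third. Stronger acidification after spiking is the likely reason. This happens in the cell, so changing instruments does not remove it.

1. Spend the next session on both procedures, using one log-phase culture. Spike half. Wash the rest five times without sugar, spinning for one to two minutes, and resuspend in 2% glucose with 0.02% azide. Record after 30 minutes of exposure.
2. Bring untreated cells, starved cells, and cells washed and refed without drug. Hold medium pH constant.
3. Assay parallel samples for ATP with luciferase, cytosolic pH with calibrated pHluorin, and volume. Judge equivalence from these values.
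4. Calibrate the lateral beam radius w, fit the diffusion time τ, and calculate D = w²/(4τ). Report 1 − D(treated)/D(untreated) for each procedure. Watch for bleaching, since very slow assemblies can drop out of the fit.
5. Mimic each measured cytosolic pH with potassium sorbate. Start from 2 mM for about 6.4 and 8 mM for about 5.9, in pH 5.0 medium. Mimic shrinkage separately with 0.4–0.8 M NaCl. If a mimic slows your probe equally, the azide effect can be explained without ATP loss.
6. Use a single procedure for the remaining sessions. The washed one is suitable if you want an ATP drop resembling starvation.

The evidence covers few particle types, and the link to pH is a correlation. Your bridging session will show how large the gap is for this assembly. Until then, keep the pilot curves as their own group.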